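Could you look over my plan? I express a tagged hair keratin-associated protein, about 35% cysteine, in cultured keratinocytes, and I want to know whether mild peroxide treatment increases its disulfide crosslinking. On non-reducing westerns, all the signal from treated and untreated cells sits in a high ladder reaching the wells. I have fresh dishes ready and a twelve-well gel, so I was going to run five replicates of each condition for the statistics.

Spend that gel on a reductant series. Your untreated sample is already entirely oligomeric, so extra disulfides cannot raise its oligomer fraction, however many replicates you run. Partial reduction should free the least crosslinked subunits first and expose any difference.

Lyse without reductant, adding 100 mM N-ethylmaleimide to limit disulfide formation during extraction. Divide each lysate among SDS buffers giving 0, 1, 4, 10 and 30% final β-mercaptoethanol. This range is unvalidated, but keep its upper end, because an ordinary reducing dose may leave much of your protein linked. Match protein concentration, exposure time and heating.

Load treated beside untreated at each dose, with a size marker and a reductant-free untransfected lysate separating the 0% pair from the others. Transfer everything, wells included, and calculate oligomer/(monomer + dimer + oligomer).

Pick a dose where untreated cells clearly give both monomer and oligomer, and run your independent replicates there. Oligomer should decline with dose, and any treatment effect should keep its direction. Report the result as resistance to reductant, which reflects crosslinking only indirectly.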